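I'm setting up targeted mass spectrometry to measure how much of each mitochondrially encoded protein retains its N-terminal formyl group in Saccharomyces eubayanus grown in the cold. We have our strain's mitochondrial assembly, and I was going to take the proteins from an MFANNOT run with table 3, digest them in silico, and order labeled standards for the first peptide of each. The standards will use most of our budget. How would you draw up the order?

Build the peptide list from genes located with MFANNOT's table 4 and then translated separately with table 3. Your assay depends on the first few residues, which is exactly where a table 3 run is unreliable. It can choose an AUA in the AT-rich DNA ahead of the real start, so you could pay for a peptide the cell never makes.

Run with `-g 4`, pull out each gene's exons, join them and pass them to a translation tool set to table 3. Don't order from MFANNOT's own table 4 proteins. They put leucine where your yeast has threonine at CUN, and isoleucine where it has methionine at AUA, and either error changes the peptide's mass.

Before digesting, make sure each gene starts at AUG and its N-terminus lines up with the curated S. cerevisiae homolog. Allow for known processing too, such as removal of the Cox2 leader. We prefer AUG because AUA initiation hasn't been established in these genes, so convincing spectra supporting another start would be grounds to revise that gene.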